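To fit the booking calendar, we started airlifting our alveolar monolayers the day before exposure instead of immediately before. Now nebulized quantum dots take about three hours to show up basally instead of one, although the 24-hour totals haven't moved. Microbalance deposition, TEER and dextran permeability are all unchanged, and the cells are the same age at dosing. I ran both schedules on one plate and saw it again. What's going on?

Most likely, the extra day lets the cells build a deeper layer of surface liquid. That would dilute the dots and lengthen their path, delaying arrival without changing the barrier or eventual total. Depth varies by line, so check it on spare inserts from both schedules. Pipette off the liquid without rinsing: depth in µm is 10 × volume (µL) / area (cm²). Below about 10 µm, use confocal imaging.

Then compare these on one plate, sampling every 30 minutes:

1. Aspirate day-old airlifts just before dosing, rechecking TEER on spares. Restored speed points to the liquid.
2. Rinse others gently with warm buffer, then aspirate. If only this works, suspect a surfactant and protein film.
3. Add a few microlitres to both schedules, removing nothing. Slower fresh airlifts support depth, while faster day-old ones suggest they were too dry to disperse the dots.
4. Keep both current schedules as controls.

If nothing helps, suspect slower uptake as the cells adapt to air, and compare internalized dots at 30 minutes. To keep your booking, use whichever treatment works, or leave the cells submerged until exposure. Avoid pooling early time points across schedules.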